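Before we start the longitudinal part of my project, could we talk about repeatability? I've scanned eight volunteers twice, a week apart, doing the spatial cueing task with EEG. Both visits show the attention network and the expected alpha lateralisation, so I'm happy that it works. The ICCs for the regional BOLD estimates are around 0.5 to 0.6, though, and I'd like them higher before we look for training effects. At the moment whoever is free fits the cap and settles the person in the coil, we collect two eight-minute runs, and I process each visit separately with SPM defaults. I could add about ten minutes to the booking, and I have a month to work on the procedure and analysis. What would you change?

I'd spend the ten minutes on a third run and the month on standardising the setup and analysis. ICCs of 0.5 to 0.6 are respectable for task fMRI, and more data is your surest gain. If run-to-run noise dominates, three runs should give roughly 0.6 to 0.7. With eight people the confidence intervals are very wide, though, so don't choose a pipeline by whichever ICC comes out highest.

Have one or two trained people follow a checklist covering cap size, measured electrode positions, impedances, padding and cable routing. Use automatic slice alignment if available, and add a field map or reversed phase-encoding pair. Book the same time of day, keep caffeine and sleep consistent, and give a practice session before baseline so that early learning doesn't masquerade as training. Monitor fixation if you can.

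Register both visits to a within-person average T1 and apply one normalisation. Model the motion parameters and censor volumes above about 0.5 mm framewise displacement. Extract mean contrast estimates, rather than peaks or t values, from a few independently defined regions that stay fixed across visits. Compare each person's mean images and first-level masks between visits too. EEG cables may darken nearby cortex, which can shrink its estimates or push it out of SPM's default mask, so the same region could contain different voxels each week. If cortex with usable signal is missing, refit with a lower masking threshold and one explicit brain mask for both visits. Subtractions such as invalid minus valid are usually less reliable than cue versus baseline, so choose your primary contrast now and make sure its rarer condition has plenty of trials.

To see where the effort belongs, compare agreement between runs within a visit with agreement between single runs across visits. If both are similarly modest, you need more trials. If the first is much better, concentrate on positioning and participant state. Also plot visit two against visit one, since a shift suggests practice effects, while a narrow spread between people lowers ICC even with precise measurements.

If the ICCs barely move, you can still detect a group training effect. Size the study from the standard deviation of the between-visit differences, allowing a generous margin, and include an active control group. Higher reliability matters most for relating individual BOLD changes to behaviour.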